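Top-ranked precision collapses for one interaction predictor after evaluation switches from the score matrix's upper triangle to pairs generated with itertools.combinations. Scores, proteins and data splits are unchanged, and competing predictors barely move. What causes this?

Most likely, the switch removed self-pairs. NumPy's triu and triu_indices include the diagonal by default, whereas itertools.combinations never pairs a protein with itself. A predictor based on similarity or embedding dot products tends to rank self-pairs very highly, and homodimers are far more common among self-pairs than interactions are among other pairs. Its top ranks were therefore probably full of easy hits, while competitors that don't favour the diagonal had little to lose.

To check, count the self-pairs in the old top ranks and rerun the old evaluation with k=1. If that reproduces the collapse, you have the cause. For n proteins, the old list will also have n(n+1)/2 entries against n(n-1)/2 in the new one.

If the diagonal was already excluded, look at ordering, since combinations follows the order of the input list:

- The predictor may fill only one triangle, or give different scores for (A, B) and (B, A). A reordered list then retrieves empty cells or the other orientation. Compare the matrix with its transpose, then mirror a half-filled matrix or average the two orientations.
- Scores may be misaligned with their pairs if this predictor uses its own protein order. Precision would then fall to about chance. Join scores and labels on sorted identifier pairs instead of position.
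- Many pairs may tie at the top score, letting input order decide which make the cutoff. Count the ties, then rank on unrounded logits or average over random tie breaks.

If none of these fits, export both top 100 lists with identifiers, scores and labels, and trace a few pairs that disappeared.

If it is the diagonal, the lower figure is the right one for finding partners between different proteins. Report homodimers separately for every model, or use combinations_with_replacement if they belong in the task, alongside a baseline that simply ranks self-pairs first. Also check whether the remaining hits are mostly paralogues, which benefit from the same shortcut.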